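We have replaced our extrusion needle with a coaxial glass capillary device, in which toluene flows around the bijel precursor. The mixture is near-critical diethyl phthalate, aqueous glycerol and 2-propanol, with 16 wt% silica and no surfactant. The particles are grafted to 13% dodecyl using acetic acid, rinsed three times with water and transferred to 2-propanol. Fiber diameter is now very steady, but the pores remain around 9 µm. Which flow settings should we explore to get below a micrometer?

Hold the flows steady for now and change the particle workup. Whatever device shapes the fiber, silica rinsed three times after acetic acid grafting leaves the water near pH 3 and stays weakly charged in alcohol. That favors coarse domains.

1. Split your next washed batch while it is still aqueous, and keep one half as a reference.
2. Titrate the other half to pH 8 with 0.1 M NaOH, following it with an electrode. Stay well below pH 10, above which silica dissolves.
3. Pellet and redisperse each half twice in 2-propanol, finishing at 30–40 wt%.
4. Verify that the adjusted particles remain dispersed and have a somewhat more negative electrophoretic mobility. Contact angles respond too weakly to guide you.
5. Run both precursors at identical flows and measure pores from the axis to the surface.

Expect refinement of about an order of magnitude, although electrostatic barriers to adsorption would suggest coarsening. The mechanism is unsettled, so let the reference half show how much you gain in your device. If the core remains coarse, vary pH and grafting together before tuning the flows.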